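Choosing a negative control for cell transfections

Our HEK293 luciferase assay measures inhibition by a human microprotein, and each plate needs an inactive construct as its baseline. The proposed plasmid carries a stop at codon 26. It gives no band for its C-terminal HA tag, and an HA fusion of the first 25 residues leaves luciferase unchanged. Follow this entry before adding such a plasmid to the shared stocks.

1. Build a matched plasmid with every in-frame start removed, because the baseline must make no peptide.
2. Transfect it alongside wild type, empty vector and the exact stop construct with nothing fused to its peptide. The HA fusion cannot stand in, since even a small tag may silence a fully active fragment. How often this happens is unknown.
3. Calculate (peptide-free − stop)/(peptide-free − wild type) from normalized luminescence. Approve the stop construct only if the value is near zero, because an active control would hide the inhibition you want to measure.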